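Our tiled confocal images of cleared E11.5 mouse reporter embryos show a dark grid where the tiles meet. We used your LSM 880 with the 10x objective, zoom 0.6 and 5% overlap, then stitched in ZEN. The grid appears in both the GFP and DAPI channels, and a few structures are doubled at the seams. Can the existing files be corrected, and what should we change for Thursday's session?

Yes, the grid can usually be corrected, and the doubling often can, provided you kept the unstitched tiles. The grid is almost certainly vignetting, because zoom 0.6 includes the dim edges of the field. The doubling probably comes from 5% overlap giving the stitcher too little to align.

Working on copies, apply shading correction to the individual tiles, separately for each channel. BaSiC in Fiji can estimate it from your data, or you can image a uniform dye solution with the original settings as a reference. Restitch with Grid/Collection Stitching or BigStitcher, using computed overlap and linear blending, and apply the DAPI alignment to both channels. If you only saved fused images, you can soften the grid, but doubled structures will need reimaging.

On Thursday, use zoom 1.0 to 1.2 with 15% overlap, and take a dye reference for each channel. Allow for roughly three to five times as many tiles. Immobilise the embryos and let them equilibrate in the imaging medium beforehand, ideally overnight, so they don't drift or change size.

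Run and stitch a 2 by 2 test first. If doubling persists, ask the facility staff to check scan rotation and stage calibration. For comparisons of GFP intensity, use corrected tiles and identical acquisition settings across embryos.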